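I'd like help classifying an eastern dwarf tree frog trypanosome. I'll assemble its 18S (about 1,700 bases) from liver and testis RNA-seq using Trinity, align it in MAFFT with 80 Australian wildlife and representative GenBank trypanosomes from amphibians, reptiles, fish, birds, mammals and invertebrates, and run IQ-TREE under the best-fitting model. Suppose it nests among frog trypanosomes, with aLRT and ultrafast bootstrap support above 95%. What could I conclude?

The 18S gene combines conserved stretches that align across trypanosomes with variable regions that distinguish their lineages. At about 1,700 bases you have most of the gene, which is generally enough to assign a sequence to a major clade, though it separates close species less well. Ribosomal RNA is also abundant, making it a good target for assembly from host tissue.

A tree can only place a sequence relative to the references supplied, so it is worth asking whether your selection could have forced the result. That would be a concern if frog trypanosomes were the only plausible relatives offered, or if your sequence merely hung on a long branch beside them. But your 80 references include the realistic alternatives, notably fish and reptile parasites and those of other Australian wildlife, and the sequence nests within the frog group with strong support from both measures. Adding references might change its nearest neighbour, but is very unlikely to move it out of that group.

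You could therefore conclude that the frog carried a Trypanosoma belonging to the anuran trypanosomes, within the broader aquatic clade. That agrees with the host, and recovery from liver and testis is consistent with a parasite circulating in the blood of those organs.

I would report it as Trypanosoma sp. from Litoria fallax, giving the tree, both support values, and the percentage identity and alignment length for its closest matches. Near identity to a known sequence would suggest that species or a close relative, while clear divergence would make it a candidate new lineage. Formally naming a species would call for more, usually gGAPDH sequence and blood-smear morphology, but the placement among frog trypanosomes stands on the analysis you describe.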